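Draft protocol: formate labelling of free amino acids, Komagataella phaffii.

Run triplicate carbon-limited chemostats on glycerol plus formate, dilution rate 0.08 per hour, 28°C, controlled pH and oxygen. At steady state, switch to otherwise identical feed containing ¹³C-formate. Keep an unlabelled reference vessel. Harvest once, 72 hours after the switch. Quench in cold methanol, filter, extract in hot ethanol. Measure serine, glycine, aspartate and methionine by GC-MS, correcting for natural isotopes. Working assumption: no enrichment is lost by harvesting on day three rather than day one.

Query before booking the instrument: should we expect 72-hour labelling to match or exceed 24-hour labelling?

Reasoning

At a dilution rate of 0.08 per hour, 24 hours is about 1.9 residence times and 72 hours is about 5.8. Biomass made before the switch therefore falls to roughly 15% on day one and 0.3% on day three. Free amino acids generally turn over faster than biomass, although protein recycling and vacuolar stores can delay their labelling. Both delays favour the later harvest.

Could label enter early and then fade? In a batch culture, formate could run out, or starving cells could release unlabelled amino acids from old protein. Here labelled formate arrives continuously, growth is sustained and old material washes out. Glycerol supplies unlabelled carbon at a constant rate, so it sets the height of the plateau without causing a decline. Much of the formate will probably be oxidized to carbon dioxide, which may keep enrichment modest, but equally so on both days.

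Adaptation could change the fluxes, yet the cells are already at steady state on formate and only the isotope changes. Seventy-two hours is about eight generations, making takeover by a new variant unlikely.

I also wonder whether enrichment could appear without direct formate assimilation. Refixed labelled carbon dioxide can reach aspartate through pyruvate carboxylase, whereas serine and the methionine methyl group can be labelled through folate chemistry. That matters for assigning routes, but gives no reason for enrichment to fall with time. Natural abundance is covered by the correction and reference vessel, and leakage during quenching should mainly reduce recovery while leaving isotope ratios much the same.

I expect with good confidence that 72 hour labelling will match or somewhat exceed 24 hour labelling, within measurement error. I'd book the instrument and run the protocol as drafted.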